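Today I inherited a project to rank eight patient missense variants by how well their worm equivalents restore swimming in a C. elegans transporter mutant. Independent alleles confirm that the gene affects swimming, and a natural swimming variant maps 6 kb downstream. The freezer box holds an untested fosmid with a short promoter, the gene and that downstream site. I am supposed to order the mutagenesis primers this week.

I need wild-type rescue first, or every variant could look damaging. Covering the mapped site is no guarantee, because mapping cannot see essential elements that the strains share. I will co-inject overlapping fosmids reaching roughly 25–40 kb both upstream and downstream, at about 10 ng/µL each, and compare them with single clones and marker alone in at least three lines each. Once swimming is restored, I will trim the ends and mutate a design that still works. That range comes from only one locus, so my own trimming must settle the size.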